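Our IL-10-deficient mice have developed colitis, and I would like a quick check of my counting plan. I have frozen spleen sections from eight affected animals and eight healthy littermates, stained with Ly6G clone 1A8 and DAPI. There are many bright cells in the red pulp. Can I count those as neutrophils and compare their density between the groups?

Yes, you can. Ly6G needs an independent marker and epithelial exclusion in mouse colon, where distal colonocytes also express it. Your sections are spleen, which contains no colonocytes, so the usual interpretation holds.

Choose red pulp fields systematically while blinded to group, set one threshold using a negative staining control, and count nucleated Ly6G-positive cells. Divide by the red pulp area examined, then compare the groups using one value per mouse. Report spleen weights too, since an enlarged spleen can hold more neutrophils at the same density.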